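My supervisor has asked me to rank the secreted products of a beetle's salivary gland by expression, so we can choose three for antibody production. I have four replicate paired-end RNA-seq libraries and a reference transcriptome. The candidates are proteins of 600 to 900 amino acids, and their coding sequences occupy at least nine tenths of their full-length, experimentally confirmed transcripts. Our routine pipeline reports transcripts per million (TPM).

Could untranslated sequence distort this ranking? That happens with short peptide genes when a long 3′ untranslated region is covered far more deeply than the small coding region, and it calls for ranking on coding depth. Here the confirmed transcripts are almost entirely coding, so that source of inflation is missing.

I'll run the routine pipeline against the full transcriptome, add up isoform TPMs for each gene and average the four libraries. The three highest candidates go to my supervisor, described as the most highly expressed, since we haven't measured protein amounts.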